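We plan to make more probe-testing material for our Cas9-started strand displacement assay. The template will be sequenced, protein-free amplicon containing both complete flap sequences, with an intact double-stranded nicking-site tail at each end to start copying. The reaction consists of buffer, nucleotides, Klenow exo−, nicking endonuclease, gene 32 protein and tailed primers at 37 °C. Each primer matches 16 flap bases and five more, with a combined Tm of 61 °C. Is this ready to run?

Those primers rely on each new strand being completed through its far end, which can fail when a protein occupies the template. In the Cas9-started reaction, the opposite nickase probably halts Klenow before the flap sequence. Only the other primer's 3′ overhang can then pair, so it needs a Tm above 50 °C alone, and five bases would fall far short.

That failure requires Cas9 on the DNA, however. Your template is free of protein, and your mixture adds no Cas9. Klenow can reach the end of the amplicon, so each copy will present all 21 matching bases to the next primer. The combined Tm is thus the right one to use. Keep the primers as they are and run the reaction with your ordinary no-template control.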